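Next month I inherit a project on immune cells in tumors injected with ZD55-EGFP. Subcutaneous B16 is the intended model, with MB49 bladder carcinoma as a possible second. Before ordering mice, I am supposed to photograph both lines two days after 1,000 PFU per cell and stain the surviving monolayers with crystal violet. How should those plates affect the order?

A dark, intact monolayer can belong to a line whose tumors respond strongly. That is exactly how B16 behaves with this E1A-intact virus. At my planned dose it shows next to no EGFP or killing, and hexon is undetectable, but E1A is expressed and surface MHC I and CD80 rise. Injected subcutaneous tumors respond in a CD8 T cell-dependent way. I can therefore order the B16 mice without waiting for photographs.

For MB49, I have no such assurance. Finding new E1A on a controlled blot would reveal entry that my pictures missed, but it isn't a proven guide to tumor response. I will budget for a small pilot in immunocompetent animals, accepting that its merits against other selection methods are unmeasured. Once tumors are around 80 mm³, I will inject 7.5 × 10^8 PFU in 50 μL into them every day for five days and follow growth beside a vehicle group.

The order will cover the B16 study and the MB49 pilot, and I will adopt MB49 if its treated tumors respond.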